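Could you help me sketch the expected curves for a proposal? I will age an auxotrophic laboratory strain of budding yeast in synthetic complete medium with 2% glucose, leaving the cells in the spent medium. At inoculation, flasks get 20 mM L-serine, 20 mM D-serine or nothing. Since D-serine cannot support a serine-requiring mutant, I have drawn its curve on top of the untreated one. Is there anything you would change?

Move the D-serine curve between the other two. In these conditions, expect no benefit at 5 mM, but a real one at 10–30 mM, smaller than that of L-serine. Failure to feed a mutant does not establish inactivity, and neither would unchanged pH.

Add matched doses of 5, 10 and 30 mM. At each dose, compare both isomers with untreated cultures, using mean lifespans and confidence intervals, and report L minus D only as the stereospecific advantage. This prediction rests on one strain and medium, so let the series locate your own threshold.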